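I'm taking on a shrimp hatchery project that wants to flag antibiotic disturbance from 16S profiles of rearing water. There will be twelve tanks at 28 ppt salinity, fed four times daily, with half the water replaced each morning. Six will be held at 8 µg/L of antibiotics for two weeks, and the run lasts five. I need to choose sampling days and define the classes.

What I'm measuring is continually being replaced, and the run outlasts its trigger by three weeks. Under those conditions a real response can come and go between samples. Immunologists meet this when staining monkey cells for interferon: trap the protein too late and a short burst has already been secreted, so the cells seem to have done little.

Our morning exchange could be the escape route, taking drug and suspended bacteria with it. If I called all later water disturbed, I might fill that class with profiles indistinguishable from controls, and get an alarm that goes off for clean tanks.

In carp tanks, the water's shift can disappear within a week of washout, plausibly through exchange, while the skin's persists. At low doses it can also take two weeks to emerge. That evidence is slight, and for shrimp it's only a suspicion, so I'll measure the timing. I'll freeze filters at baseline and on days 7, 14, 16, 21 and 35, always before the exchange, and sequence day 14 first. Using only training tanks, I'll test each date's Bray–Curtis dissimilarities against that morning's controls. Dates with excess divergence become disturbed, control-like dates become "no detectable disturbance", and ambiguous ones stay out of training. Dosing history gets its own column.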